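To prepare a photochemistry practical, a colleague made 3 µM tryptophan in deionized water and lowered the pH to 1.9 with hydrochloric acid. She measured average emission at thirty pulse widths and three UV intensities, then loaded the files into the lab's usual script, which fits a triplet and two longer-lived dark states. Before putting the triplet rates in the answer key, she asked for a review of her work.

Acidifying with HCl alone and fitting dark states is the standard route, but that model can only describe dimming, and this sample also brightens. Illumination appears to push tryptophan into a more fluorescent protonation form over roughly 0.5–10 µs. The triplet develops in the same window, so the script may return a shrunken amplitude or none at all. Even a tidy fit would not validate the rates.

The essential correction is to the solution. She should dissolve 0.238 g of HEPES, add the tryptophan, adjust to pH 1.9 and dilute to 25 mL, giving 40 mM. Although far from its customary pH, HEPES evidently makes proton exchange fast enough for the distortion to become negligible. Tris at 40 mM is an alternative, though support for it is limited to lower irradiance.

She should next compare several concentrations between zero and 40 mM at her top intensity, making sure that any upturn disappears and further additions change nothing. She can then repeat all three intensities and fit them jointly. The script's fluorescence lifetime should be about 1 ns, because 3 ns would understate intersystem crossing up to threefold.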